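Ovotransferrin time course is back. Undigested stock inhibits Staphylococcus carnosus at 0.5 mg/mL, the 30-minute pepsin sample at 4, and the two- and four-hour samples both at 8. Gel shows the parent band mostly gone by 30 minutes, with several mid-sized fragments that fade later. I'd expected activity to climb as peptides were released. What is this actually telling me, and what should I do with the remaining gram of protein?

The activity most likely belongs to intact ovotransferrin, and pepsin is destroying it. The protein inhibits largely by withholding iron, which requires folded lobes, and your activity falls as the parent disappears. Nothing here suggests a potent released peptide, and 4 versus 8 is within assay error.

I would spend about 100 mg on two checks. Run a mock digest without pepsin, including your stopping step, because acid or heat alone could cause the loss. Then test the intact protein with and without saturating iron plus bicarbonate. If iron abolishes inhibition, that supports sequestration.

Add samples at 2, 5 and 15 minutes, stopped at pH 8 without heat, to catch any brief early peak. If you heated the originals, repeat the 30-minute and four-hour samples this way too, since heat can weaken lactoferrin digests and might do the same here. Unless one beats the parent, keep the rest intact and frozen, or try 50 mg with trypsin if you need peptides.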